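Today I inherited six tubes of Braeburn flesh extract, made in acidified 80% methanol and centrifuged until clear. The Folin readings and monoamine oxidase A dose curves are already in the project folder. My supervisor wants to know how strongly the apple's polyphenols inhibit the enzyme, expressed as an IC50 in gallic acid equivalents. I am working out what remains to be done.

I should check for protein and remove it before crediting the polyphenols. Even clear extracts made this way retain apple thaumatin-like protein, and that fraction inhibits monoamine oxidase A too. The existing curves therefore describe only whole extract.

I'll run the equivalent of 20–35 mg of flesh on reducing 15% SDS-PAGE, looking for a Coomassie band around 33 kDa. If it's there, I'll separate by non-denaturing gel filtration and assay both protein and polyphenol pools against matched blanks. My polyphenol IC50s will come from band-free pools with fresh Folin readings.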